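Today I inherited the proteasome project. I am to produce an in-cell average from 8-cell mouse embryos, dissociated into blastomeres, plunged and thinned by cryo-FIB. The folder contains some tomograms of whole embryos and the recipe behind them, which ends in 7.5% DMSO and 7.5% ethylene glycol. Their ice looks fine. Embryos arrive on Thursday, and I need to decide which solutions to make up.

Alignment depends on contrast between protein and solvent, and cryoprotectant erodes that contrast. My cells measure about 35 µm rather than 80, so the inherited recipe would give me lovely ice and needlessly faint particles. About a third of it should do.

I'll make KSOM with 1.75% of each agent and with 2.33% of each, give three minutes in each in that order, and plunge well-spaced cells. Stopping at 1.75% would leave crystalline ice. On our plunger I'll also try either side of 2.33% and settle on the lowest dependable dose.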